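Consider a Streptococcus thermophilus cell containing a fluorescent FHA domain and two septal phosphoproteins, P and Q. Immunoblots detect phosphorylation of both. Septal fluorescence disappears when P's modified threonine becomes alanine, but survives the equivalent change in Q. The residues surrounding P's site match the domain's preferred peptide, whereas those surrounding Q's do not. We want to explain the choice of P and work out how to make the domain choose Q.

At equilibrium and low occupancy, the sensor bound to a substrate is approximately B = F × A/K. Here F is free sensor concentration, A is accessible phosphosite concentration, and K is the dissociation constant. As a simple model, write 1/K = m × s, separating the motif's contribution from that of other surfaces. Then:

B(P)/B(Q) = [A(P)/A(Q)] × [m(P)/m(Q)] × [s(P)/s(Q)].

Swapping motifs ideally inverts only the middle factor. If the others favor P strongly enough, P stays visible and Q stays undetectable.

Each factor suggests a test. For m, swap motifs and confirm that both proteins remain phosphorylated. For A, compare domains with different peptide preferences, suspecting availability if all choose P. For s, model both complete complexes, identify contacts unique to P, and mutate them in P, the sensor, and both. Since B also depends on A and F, check phosphorylation, sensor abundance and aggregation before blaming a contact.

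Images alone cannot determine these factors. Transferring the surface with the motif follows logically but is unproven, so any new signal must require the kinase and Q's threonine.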